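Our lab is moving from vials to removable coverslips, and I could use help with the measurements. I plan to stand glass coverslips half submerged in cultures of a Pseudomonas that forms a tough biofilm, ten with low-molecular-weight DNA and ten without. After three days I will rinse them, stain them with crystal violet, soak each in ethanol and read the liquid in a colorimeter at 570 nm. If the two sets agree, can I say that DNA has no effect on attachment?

Give every coverslip a second soak after the ethanol, for 1 hour in a fixed volume of 10% v/v acetic acid, and read that liquid at 570 nm too. When robust Pseudomonas biofilms grow on glass with low-molecular-weight DNA, more dye stays behind after ethanol, while the ethanol reading remains close to that of controls. Your colorimeter sees only what dissolves, so it would miss that difference. Because absorbance depends on the solvent, compare your two sets once for ethanol and once for acid. Report no effect only if both comparisons agree.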